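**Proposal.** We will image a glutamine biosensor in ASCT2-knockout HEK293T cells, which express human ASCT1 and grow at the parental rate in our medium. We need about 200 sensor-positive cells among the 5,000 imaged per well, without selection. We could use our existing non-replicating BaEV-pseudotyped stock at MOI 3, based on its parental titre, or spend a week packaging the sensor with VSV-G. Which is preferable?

**Review.** One might fear that cells missing a glutamine transporter are too sickly to transduce, but their normal growth answers that.

My concern is that the first option extends a dose across a change in the very thing that makes it work. Such an extension silently keeps the old efficiency, and can miss by much more than any ordinary safety margin. Colloid chemists meet this when clumping coated beads with dissolved polymer. Doses scaled from long chains leave the beads dispersed when short chains are used, possibly because small coils penetrate the coating.

In this proposal, the retained efficiency is that of ASCT2, which accounts for most entry into parental cells. The calculation will overstate delivery to the knockout, and nearly dark wells might be blamed on a faulty sensor.

The specific difficulty is that human ASCT1, despite being a recognised BaEV receptor with strong activity in fusion assays, barely admits the vector. MOI 3 reaches about 0.05–0.3% of such cells, against more than 75% with ASCT2. You would find roughly 3–15 usable cells per well. Spinoculation adds only three- to ninefold, which would still leave you short.

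Please spend the week on VSV-G, whose entry is independent of the deleted transporter. Try three doses on the knockout itself, and adopt one that comfortably exceeds the 4% positivity your imaging requires.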